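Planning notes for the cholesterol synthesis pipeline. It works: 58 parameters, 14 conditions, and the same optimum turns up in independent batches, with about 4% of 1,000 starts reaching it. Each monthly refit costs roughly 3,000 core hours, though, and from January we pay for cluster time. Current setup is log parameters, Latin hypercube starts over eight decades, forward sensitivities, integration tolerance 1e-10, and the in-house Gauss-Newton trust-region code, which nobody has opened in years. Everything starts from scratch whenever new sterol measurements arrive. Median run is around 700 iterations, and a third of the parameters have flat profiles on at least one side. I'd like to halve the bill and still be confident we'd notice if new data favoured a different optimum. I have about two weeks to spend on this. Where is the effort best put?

I'd put the effort into fewer starts plus warm starting. Each month, I'd run 50 starts from previous distinct optima, including runners-up, and 300 fresh ones, for about 1,050 core hours. The fresh starts have a 95% chance of finding a new basin that attracts just 1% of runs.

Week one goes on building that and replaying three past updates against the full results. Week two goes on testing integration tolerance 1e-8 and stopping runs that have stalled, since 700 iterations suggests crawling along flat directions. If your code solves the trust-region subproblem exactly, also try a solver restricted to the plane of the gradient and Newton directions, which may be less exposed to Gauss-Newton's Hessian errors. That doesn't help every model, so I'd judge each change by core hours per hit from identical starts. I'd leave forward sensitivities alone.

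I'd rerun the full 1,000 whenever a fresh start beats the warm ones, fewer than three fresh starts reach the best value, or the new data fit badly.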